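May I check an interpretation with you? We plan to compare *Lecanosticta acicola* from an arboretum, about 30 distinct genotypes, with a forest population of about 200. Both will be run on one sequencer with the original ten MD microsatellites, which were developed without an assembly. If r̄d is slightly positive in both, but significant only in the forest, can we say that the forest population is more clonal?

You would be comparing two tests of unequal power, both of which assume that unmapped markers are independent. Any dependence built into a measuring tool appears in every sample, but it reaches significance most readily in the largest.

If some of your markers are physically joined, both sites get an upward push in r̄d even with random mating. Two hundred genotypes may detect that push where thirty miss it, and you would describe a biological difference that doesn't exist. Differing p-values wouldn't establish a difference in any case.

This panel does have such dependence. On the reference genome, MD11 is part of the MD1 fragment, and MD6 runs into MD10, so you have no more than eight independent loci.

Choose either MD1 or MD11, either MD6 or MD10, and the other six, using the same set at both sites. Go back to the isolates, call genotypes anew, and clone-correct before running `ia` with 999 permutations. Report the r̄d values themselves, and trust the forest's departure only if it also holds with the alternative choices.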